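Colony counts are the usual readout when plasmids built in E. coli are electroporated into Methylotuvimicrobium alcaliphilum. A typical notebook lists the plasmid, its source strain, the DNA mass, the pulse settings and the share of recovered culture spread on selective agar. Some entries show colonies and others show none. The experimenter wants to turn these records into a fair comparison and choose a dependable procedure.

Suppose each microgram yields E transformants. Pulsing D micrograms and plating a fraction F then gives about N = E × D × F colonies, so E = N / (D × F).

Now write E = P × H × R, where P reflects delivery, H the acceptability of the DNA, and R its establishment in the recipient. A ratio of efficiencies isolates pulse conditions only when H and R cancel. If H is near zero, every setting looks equally useless.

H depends on the source strain. Although unmethylated DNA suits many bacteria, DNA lacking Dcm methylation, or both Dam and Dcm, can give no transformants here. It follows that you should first remake unsuitable or untraceable preparations in Dam⁺ Dcm⁺ E. coli, such as DH10B. Then compare settings in about three runs, with known-vector and no-DNA controls and PCR confirmation. Support for the host effect is slim, so check it by varying only the source.

R also applies to conjugation. The native plasmid may lower it for IncP vectors, making a cured recipient the next thing to try.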